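Someone measuring a mild Newcastle disease vaccine vector would naturally assume that healthy-looking cells are uninfected. Yet some cell lines show only faint changes when infected. Scoring by eye then gives too low a count, because it requires obvious injury as well as infection.

An immunologist might assume that T cells which don't multiply against a tumour can't attack it. Some kill it nonetheless, perhaps because multiplying takes more stimulation than tumour cells offer. In both cases, a negative is trusted too far.

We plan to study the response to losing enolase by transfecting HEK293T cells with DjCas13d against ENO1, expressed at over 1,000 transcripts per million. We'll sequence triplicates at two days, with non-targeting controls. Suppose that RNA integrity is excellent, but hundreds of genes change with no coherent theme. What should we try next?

The plan judges an enzyme's behaviour by one optional consequence. Any activity lacking that consequence will be underestimated.

| Case | Activity | Extra requirement |
|---|---|---|
| Vaccine vector | Infection | Obvious cell injury |
| T cells | Tumour recognition | Division |
| Knockdown | Bystander RNA cutting | Visible ribosomal RNA damage |

Here the missed activity is unwanted, so the false negative reassures us. Abundant ENO1 activates much DjCas13d, which can shift genes in both directions while sparing the ribosomal bands. The apparent response may be inflated, and extra replicates would only make the artifact more significant.

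The next step is to change enzymes, since high-fidelity variants differ on abundant targets.

- Repeat with hfCas13d and the same spacers, accepting slightly weaker knockdown. It usually changes far fewer genes.
- Because other laboratories' results are mixed, check whether an untargeted reporter dims with the targeting guide at 24 to 48 hours.
- At similar knockdown, distrust DjCas13d-only changes, and confirm the important survivors without Cas13.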